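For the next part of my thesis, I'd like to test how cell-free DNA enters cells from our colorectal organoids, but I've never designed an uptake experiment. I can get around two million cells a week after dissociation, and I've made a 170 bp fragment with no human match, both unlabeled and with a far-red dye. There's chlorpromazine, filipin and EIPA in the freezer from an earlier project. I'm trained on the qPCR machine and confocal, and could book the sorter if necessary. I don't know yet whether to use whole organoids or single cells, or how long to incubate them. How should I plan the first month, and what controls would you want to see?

I'd start with single cells and qPCR, since Matrigel and organoid geometry make exposure uneven. Let them recover for two hours with 10 µM Y-27632.

In week one, validate your standard curve, spike recovery and DNase removal of surface DNA. In week two, give triplicates of 50,000 cells 100 ng/mL unlabeled fragment for 15, 60 and 240 minutes. Include no-DNA, time-zero and 4°C controls, normalizing to a genomic gene. Image the far-red fragment to count what fraction of cells take it up.

In week three, titrate around 10 µM chlorpromazine, 1 µg/mL filipin and 25 µM EIPA against vehicle, pretreating for 30 minutes. Check them with transferrin, cholera toxin B and dextran, respectively. Dead or drug-damaged cells soak up DNA that DNase may miss, so if uptake is rare, they could mask inhibition even at 95% viability. Add DAPI during uptake in parallel wells, and choose doses where leaky cells are much rarer than intact cells taking up DNA. Otherwise, sort intact cells before extraction.

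In week four, repeat and confirm internalization by confocal, including intact organoids and a free-dye control.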